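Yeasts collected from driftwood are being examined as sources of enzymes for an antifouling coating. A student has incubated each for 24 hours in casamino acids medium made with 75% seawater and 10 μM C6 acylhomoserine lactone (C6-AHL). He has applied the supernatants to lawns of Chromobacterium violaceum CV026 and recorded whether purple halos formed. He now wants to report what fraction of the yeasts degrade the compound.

1. A quick tally could credit inactive yeasts with degradation and push the fraction toward 100%. Why?

Seawater-based casamino acids and R2A media can extinguish the CV026 response to this dose all by themselves. A missing halo then says nothing about the yeast. He can check by incubating AHL in uninoculated medium for the full 24 hours.

2. How can he obtain interpretable plates?

He should grow the yeasts in their accustomed medium but move them into phosphate-buffered saline (PBS) to meet the signal. He pellets 0.5 mL, washes once, and resuspends in 0.5 mL of PBS containing 10 μM C6-AHL. After shaking overnight at 30°C, he checks that the pH is below 7.5 and plates the supernatants. A parallel tube of AHL in PBS without yeast must yield a strong halo.

3. Could he simply buffer the original medium?

He cannot assume so. Alkalinity may open the lactone ring, but the medium might instead interfere with the sensor, and the cause is unresolved. Any modified medium must first pass the same cell-free test.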